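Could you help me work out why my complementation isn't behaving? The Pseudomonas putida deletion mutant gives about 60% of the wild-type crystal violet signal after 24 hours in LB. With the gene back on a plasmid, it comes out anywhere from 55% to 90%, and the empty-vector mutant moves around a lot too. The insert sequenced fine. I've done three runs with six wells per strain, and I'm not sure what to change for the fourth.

My best bet is that the 24 hour endpoint and plasmid carriage are adding enough noise to hide the rescue. Since the empty-vector mutant varies too, I wouldn't rebuild the construct yet. In order of likelihood, I'd consider these causes:

1. You may be measuring dispersal. P. putida in LB often builds biofilm early and sheds it as nutrients run out, so small growth differences become large staining differences by 24 hours. Start all strains at an OD600 of 0.05 from overnights of the same age, and stain separate plates at 4, 6, 8 and 24 hours.

2. The plasmid or antibiotic may be changing attachment. Use wild type with empty vector as your reference, with identical selection for all plasmid strains.

3. Plasmid loss or expression level may vary. Use three fresh transformants per strain, and plate cells from the final wells with and without antibiotic to check retention. If the promoter is inducible, try zero, low and standard induction, since too much expression can also spoil rescue.

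4. Washing and evaporation may be adding scatter. Fill the outer wells with water, mix up strain positions, and rinse identically, draining on paper towel.

For run four, I'd do that time course with both plasmid-free strains, both empty-vector strains and the complemented mutant. Keep selection in the plasmid overnights, wash the cells, and assay those strains with and without antibiotic. Read OD600 before staining, and treat each independent culture as one replicate.

A clean early rescue points to timing, while tighter results without antibiotic point to selection. Scatter between transformants suggests expression or stability, and scatter among wells from one culture suggests handling.

If rescue remains variable, insert a single copy with its native promoter using mini-Tn7, which needs no ongoing selection. If it is consistently partial even then, check for polarity on downstream genes and test an independent deletion mutant.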